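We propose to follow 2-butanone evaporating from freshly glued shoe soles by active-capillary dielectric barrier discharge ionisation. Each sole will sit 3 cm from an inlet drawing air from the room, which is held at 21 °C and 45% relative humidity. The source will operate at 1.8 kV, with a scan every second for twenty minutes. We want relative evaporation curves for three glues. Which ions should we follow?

Review: Choosing an ion means predicting what a plasma will do to a small molecule. When a detection reaction releases too much energy, the expected form dwindles and its products can be mistaken for other substances.

This source behaves that way when its air holds only a few ppm of water. Proton transfer then comes from m/z 29, probably N₂H⁺, and small ketones fall apart as if deliberately collided.

The proposed inlet, however, draws room air carrying roughly ten thousand ppm. Protonated water and its clusters will be the donors, and they release far less energy. The conventional choice is therefore sound. Follow protonated 2-butanone at m/z 73 together with its hydrate at 91, and plot their sum against time for each glue, checking a room-air blank for water clusters at those same masses and diluting the vapour if the proton-bound dimer at 145 becomes prominent.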